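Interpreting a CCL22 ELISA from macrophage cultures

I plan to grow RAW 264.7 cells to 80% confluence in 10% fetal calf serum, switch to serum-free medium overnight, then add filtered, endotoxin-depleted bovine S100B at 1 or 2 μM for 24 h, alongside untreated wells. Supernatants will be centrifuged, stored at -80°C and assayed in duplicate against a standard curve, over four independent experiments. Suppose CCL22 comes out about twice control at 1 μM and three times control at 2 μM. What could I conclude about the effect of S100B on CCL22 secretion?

By collection time, your cells will have spent roughly 40 hours without serum, assuming treatment is also serum-free. They start fairly crowded, slow their division overnight, and then meet micromolar S100B for a day. Some will probably die in every well, but RAW 264.7 cells generally remain able to make and secrete proteins over this period, and the controls share the same deprivation.

Could S100B injure them enough to mimic secretion? Micromolar S100B can stress cells, but leakage would only double or triple the reading if they held a store of CCL22 comparable to or larger than a whole day's output. Macrophages make CCL22 and export it through the ordinary secretory pathway without stockpiling much. Killing them should mostly reduce production, making you underestimate the response per cell. Dying cells can stimulate their neighbours, but an indirect effect this large would probably come with obvious deterioration of the monolayer.

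The reverse possibility is that S100B keeps starved cells alive or dividing, leaving more producers in each well. To explain your result, treated wells would need two to three times as many working cells, averaged over the day. Starting from the same 80% confluence without serum, that would require extensive loss of the controls, which is unlikely and would be easy to see. A modest difference in cell number could shift the ratios without erasing the effect.

You could therefore conclude that S100B at 1 to 2 μM raises CCL22 output from serum-starved RAW 264.7 cells in a concentration-dependent way, by about twofold and threefold over 24 hours, most likely through increased production and secretion. A live-cell count at harvest would let you express that per cell. The experiment wouldn't establish the receptor, separate transcription from export, or show that primary macrophages or lower S100B concentrations behave the same way.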